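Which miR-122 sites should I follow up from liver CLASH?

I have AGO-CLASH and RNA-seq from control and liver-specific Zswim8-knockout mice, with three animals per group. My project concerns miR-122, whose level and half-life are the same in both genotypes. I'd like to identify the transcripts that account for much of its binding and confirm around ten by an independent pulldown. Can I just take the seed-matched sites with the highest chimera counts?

Best answer: You can. Counts become misleading when a mammalian miRNA accumulates without ZSWIM8 and you want the rare site that destroys it. In that case, conserved pairing at both ends and the binding energy of the 3′ region are the things to examine. Your miRNA is indifferent to ZSWIM8, so nothing points to such a site, and you are asking about ordinary binding. Insisting on extensive 3′ pairing would throw away many of the targets you want.

Deduplicate the control reads, retain seed-matched peaks present in all three animals, and sum their normalized counts by transcript. Take the top ten into AGO immunoprecipitation and qPCR, including input, IgG and a nontarget transcript. Reduced enrichment after miR-122 inhibition would tie the binding to that miRNA.

There is no need to divide by expression, because an abundant transcript really can hold a large share of the miRNA. Ligation bias makes the order approximate, though, and agreement with other assays varies by lab. Add a couple of low-count targets to check it yourself.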